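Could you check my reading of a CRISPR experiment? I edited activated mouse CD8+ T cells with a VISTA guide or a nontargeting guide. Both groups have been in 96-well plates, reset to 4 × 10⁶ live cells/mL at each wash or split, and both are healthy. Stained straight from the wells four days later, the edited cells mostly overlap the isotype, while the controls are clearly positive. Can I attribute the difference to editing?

Yes, score it as loss of surface protein through editing. Gate on live CD8+ singlets, set the positive boundary with your isotype, and report the VISTA-positive fraction in each group. Confirm the edit by sequencing as you normally would.

Unedited mouse CD8+ blasts can mimic knockouts when reseeded below roughly 3 × 10⁶/mL, because their surface VISTA disappears within a day. Yours were always returned to 4 × 10⁶/mL, and the identically handled controls still stain, so that explanation does not apply. Carry on with your current protocol.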